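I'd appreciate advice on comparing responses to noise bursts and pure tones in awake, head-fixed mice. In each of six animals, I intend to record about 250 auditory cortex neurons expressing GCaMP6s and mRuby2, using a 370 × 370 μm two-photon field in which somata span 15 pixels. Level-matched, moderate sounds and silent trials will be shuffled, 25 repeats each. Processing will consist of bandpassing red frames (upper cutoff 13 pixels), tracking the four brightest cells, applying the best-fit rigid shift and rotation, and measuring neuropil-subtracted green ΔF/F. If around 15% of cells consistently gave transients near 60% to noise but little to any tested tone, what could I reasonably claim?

A false noise preference that survived shuffling and silent trials would need an artefact locked specifically to noise, such as a flinch that registration failed to correct. The filter cutoff and use of four cells could affect that residual. However, four bright, well-separated landmarks overdetermine a shift and rotation, and reasonable settings should change alignment by roughly a pixel or less. On a 15-pixel soma, that would typically alter fluorescence by a few percent, perhaps ten. A consistent 60% increase would require displacement by a substantial part of a cell, so these settings are an unlikely explanation.

Axial movement escapes rigid correction, but moderate sounds should provoke little, and it would tend to brighten some cells and dim others, in both channels. Flat trial-averaged mRuby2 traces alongside green transients with the slow GCaMP6s decay would settle this using data already collected.

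The remaining limit is stimulus coverage. A narrowly tuned neuron could respond to noise because its preferred frequency falls between or beyond the tested tones, and weak spiking can go undetected. This limits the wording without undermining the observed preference.

It would be reasonable to claim that about 15% of imaged neurons, roughly 38 per mouse, respond robustly to noise bursts and prefer them to the tested tones at matched level. Report the fraction for each animal, along with the tone range and spacing. Claiming that these cells respond to no pure tone, or require broadband input, would need finer frequency, level and bandwidth series.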